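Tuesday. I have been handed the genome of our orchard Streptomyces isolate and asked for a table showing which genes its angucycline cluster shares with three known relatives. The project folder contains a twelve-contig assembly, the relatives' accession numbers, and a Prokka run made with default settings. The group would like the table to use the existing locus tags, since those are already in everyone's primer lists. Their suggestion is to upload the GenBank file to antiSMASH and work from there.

The words "default settings" catch my eye. They mean Prokka predicted RNAs first and dropped any coding sequence overlapping one, whichever strand it was on. A single shaky tRNA could have erased a cyclase or an oxygenase. If I upload that file, antiSMASH will trust it, and asking for gene finding will change nothing on contigs that already carry genes. I would then be reporting a software decision as gene loss.

The choice of input matters most, so I'll go back to the assembly:

`antismash --taxon bacteria --genefinding-tool prodigal --cb-knownclusters --output-dir orchard_raw orchard.fna`

That gives me Prodigal's calls with no RNA filter, plus KnownClusterBlast matches. The three relatives might have been annotated with the same blind spot, so I'll fetch their DNA and run it identically, holding on to the curated names and functions.

I'll pair genes by protein similarity and their order along the cluster. The group can still have its locus tags, which I'll map on at the end using coordinates and strand. Anything called by just one method gets a flag.

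For every blank, I'll run tblastn with a relative's protein and view the stretch between the flanking genes. Room for a gene with only a tRNA in it would send me to Prokka's log for exclusions, or to a rerun with `--cdsrnaolap`.

What if the predictions clash? I'll favour the gene if its frame is full length and close homologues occupy the same slot. I'll distrust the tRNA if it is antisense within that frame, its stems pair badly, and better versions exist elsewhere in the genome.

My categories will be present, present with an annotation conflict, disrupted, absent and unresolved. The last covers any contig that ends before the expected position.

I may find nothing dropped, as I have no good estimate of how common this is. If I do recover a gene, I can claim a reading frame, but neither an active enzyme nor a disproved tRNA.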